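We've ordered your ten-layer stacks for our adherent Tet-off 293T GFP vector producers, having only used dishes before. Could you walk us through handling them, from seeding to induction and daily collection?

Treat each stack as about 6,300 cm², or roughly 42 15 cm dishes. Practise with water first, and run a single-layer companion from the same suspension, since you can't easily inspect the inner layers.

- Seed at your usual density, typically 2 to 3 × 10^8 cells in 1 to 1.5 L of warm medium with your maintenance doxycycline.
- Lay the stack on its side to equalize the layers, turn it ports uppermost to separate them, then lower it flat. Incubate on a level shelf with the filter vents clear.
- Induce at about 80% confluence, usually two or three days later. Drain and slowly add 1 L of warm dox-free medium made with tetracycline-free serum. At about 1 ng/mL dox, don't rinse: medium changes dilute it enough, and rinsing can loosen 293T cells, making total yield lower and less consistent. If you use much more dox, compare rinsed and unrinsed single layers first.
- Change the medium again the next day to clear residual dox.
- Collect every 24 hours from about day two, refilling immediately with warm medium. Spin at 500 × g for five minutes, filter through 0.45 µm PES, and refrigerate for a day or two or freeze at −80°C.

Titer each day separately on the first run to find your best collection window. If the cells lift easily in dishes, test poly-D-lysine there first, as coating may not help. Prewarm the empty stack overnight too, as the middle layers warm slowly.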